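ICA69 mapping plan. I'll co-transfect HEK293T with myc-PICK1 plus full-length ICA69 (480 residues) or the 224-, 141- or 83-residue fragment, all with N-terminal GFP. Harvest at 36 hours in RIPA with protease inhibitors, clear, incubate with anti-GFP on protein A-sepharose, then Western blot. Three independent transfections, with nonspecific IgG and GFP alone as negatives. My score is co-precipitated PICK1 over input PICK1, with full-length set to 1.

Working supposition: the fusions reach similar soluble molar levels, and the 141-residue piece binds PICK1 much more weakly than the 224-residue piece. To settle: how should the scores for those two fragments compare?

The PICK1 recovered in each sample depends on how much PICK1 is available, how much GFP fusion the beads capture, and how well the two stay bound through lysis and washing. Dividing by input PICK1 corrects for modest differences in its expression, and setting full-length to 1 rescales both fragments equally without changing their order.

The score does not correct for captured bait, so could that distort the comparison? To hide a large binding difference, the 141-residue fusion would have to be recovered in considerable excess over the 224-residue fusion. Here they reach similar soluble molar levels and are caught by the same antibody through the same N-terminal GFP, so there is no reason to expect such an excess. The beads should carry similar numbers of each, leaving binding as the main difference.

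The weaker fragment will hold less PICK1 in the lysate and is likely to lose more of it during the washes. Its band may approach the IgG and GFP-alone backgrounds, in which case it should be recorded as little or no detectable binding under these conditions. The supposition does not say how the 224-residue piece compares with full-length, so its score will be near 1 only if it retains the full binding activity.

Across the three transfections, the 141-residue fragment should score well below the 224-residue fragment.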